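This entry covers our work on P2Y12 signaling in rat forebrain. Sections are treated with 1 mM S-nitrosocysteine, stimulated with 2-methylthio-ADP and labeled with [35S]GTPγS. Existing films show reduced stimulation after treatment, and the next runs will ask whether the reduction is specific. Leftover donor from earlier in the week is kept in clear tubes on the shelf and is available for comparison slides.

1. Test leftover donor as its own treatment, because aged S-nitrosocysteine can nearly eliminate receptor responses and so conceal selective inhibition.
2. Compare it with untreated and pH-matched vehicle sections, subtracting each group's basal binding. The evidence is limited, so each stock needs checking.
3. Include adenosine A1, which fresh donor barely affects. Losing that response too suggests nonspecific interference and disqualifies the control.
4. Establish specificity with fresh donors. Inhibition should recur with S-nitrosoglutathione and disappear with 1 mM dithiothreitol during labeling, as expected for reversible thiol modification.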